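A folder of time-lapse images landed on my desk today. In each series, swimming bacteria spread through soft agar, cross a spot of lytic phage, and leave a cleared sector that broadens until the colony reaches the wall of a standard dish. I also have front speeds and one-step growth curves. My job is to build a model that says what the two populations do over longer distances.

Reproducing these images won't be enough, because the broadening may be temporary. Attractant survives wherever cells are killed, so the neighboring fronts climb toward it and can merge beyond the reach of a standard dish. A slim infection then rides along with the healed front.

Two choices decide whether my reaction-diffusion-advection model can show this. I need L ≈ 1/CV² sequential infection stages, where CV is the latent period's coefficient of variation, since one exponential stage keeps the edges diverging. I also need separate fields for nutrient R and attractant a, since merging them keeps the edges straight.

Infected cells will swim and consume without dividing. Drift will be χ∇ln[(1+a/a₋)/(1+a/a₊)], with sensing limits a₋ and a₊. Using f = R/(R+K), with K the growth half-saturation constant, I'll set lysis rate to ηf and burst size to 1+βf. Phage reactions should fade out below one virion per grid cell.

I'll fit χ and bacterial diffusion to front speed, then test the predicted shapes against two days on a 24-cm plate, without refitting.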